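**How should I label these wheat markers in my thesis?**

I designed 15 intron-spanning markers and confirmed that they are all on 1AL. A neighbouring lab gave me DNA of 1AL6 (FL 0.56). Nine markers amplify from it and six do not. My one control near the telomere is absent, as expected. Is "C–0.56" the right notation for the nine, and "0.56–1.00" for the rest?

**Best answer**

Those labels would claim a proximal position for nine markers that could include distal ones. 1AL6 keeps some sequences from the 0.61–1.00 bin, and PCR detects them wherever they sit in the genome. Your telomeric control only shows that one particular site is gone.

Ask for 1AL1 (0.17) and 1AL3 (0.61), and run all 15 on them, together with several mapped markers scattered along the distal region. Arrange the columns as 1AL1, 1AL6, 1AL3. Anything missing in one column should be missing in all columns to its left. If several markers repeatedly amplify in 1AL6 but fail in 1AL3, you have seen the problem yourself. That is worth doing, because the evidence is thin and seed lots may differ.

Take your labels from the other two lines. Bands in both mean C–0.17, a band in only 1AL3 means 0.17–0.61, and no band in either means 0.61–1.00.

If you cannot get them in time, write "1AL, bin unresolved" for the nine. The six are probably distal, but don't present them as one contiguous sub-bin.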